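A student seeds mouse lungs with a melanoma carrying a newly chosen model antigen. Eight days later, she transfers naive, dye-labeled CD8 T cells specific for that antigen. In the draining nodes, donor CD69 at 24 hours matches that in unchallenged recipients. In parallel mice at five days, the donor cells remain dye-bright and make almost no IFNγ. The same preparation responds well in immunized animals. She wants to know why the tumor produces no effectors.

The ordinary reading, antigen ignorance, is appropriate here. Low IFNγ misleads when T cells have recognized antigen but stopped short of becoming effectors. Established melanoma lung nodules can produce that state even in tumor-free nodes, and its signature is CD69 induction and division with little cytokine production.

In this case, CD69 stayed at baseline when it should have been high. The undiluted dye also argues against activation after the 24-hour sample, and the immunized animals show that the cells were competent. There is no sign that differentiation ever began.

The student should report no detectable recognition in the draining node during the assay and proceed with the usual checks of antigen supply. First, she should confirm that excised nodules still express the antigen. Second, she should test whether dendritic cells from the node stimulate the specific T cells in culture, using added peptide as a positive control. Results differ among laboratories and antigens, so she should measure both CD69 and IFNγ again before extending her conclusion to another line.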